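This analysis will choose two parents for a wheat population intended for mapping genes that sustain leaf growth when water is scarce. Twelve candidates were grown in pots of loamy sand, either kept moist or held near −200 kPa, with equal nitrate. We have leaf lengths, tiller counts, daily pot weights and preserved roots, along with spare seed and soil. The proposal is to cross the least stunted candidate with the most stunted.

The cross will wait until we know what separates the candidates. Drying this far can roughly triple the resistance of loose loamy sand to about 1 MPa, and 0.75 MPa reduces leaf length and tillering even with ample water. We could otherwise spend years mapping the response to root impedance.

First, we will repack spare soil to the original density and calibrate resistance against water content with a 2 mm, 30° cone penetrometer, converting pot weights into resistance histories.

Second, we will compare root diameters. Thickening in dry pots points to impedance, since water stress alone tends to thin roots or leave them unchanged.

Third, and most importantly, all candidates will grow in sand columns standing in nutrient solution, with the water table 30 cm down. About 17 kg on a 14 cm disc will give roughly 0.75 MPa, against 0.2 MPa under foam dummies. We will compare stressed-to-control leaf length ratios between systems.

If rankings match, we will rescreen in vermiculite before choosing parents. Support for this comparison is indirect and does not extend to tillering or yield rankings.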